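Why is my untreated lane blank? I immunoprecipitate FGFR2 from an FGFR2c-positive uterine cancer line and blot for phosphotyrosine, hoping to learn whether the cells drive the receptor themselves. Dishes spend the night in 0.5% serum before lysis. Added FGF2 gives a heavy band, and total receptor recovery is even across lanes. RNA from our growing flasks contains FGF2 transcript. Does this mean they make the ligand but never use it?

You cannot tell yet, because your RNA and lysates came from different conditions. A night in low serum can deplete endogenous FGF2 and silence the loop. Your positive control bypasses that loss by supplying the ligand.

Make lysates from cells in 10% serum your primary samples. Give matched dishes fresh 10% or 0.5% serum for 16 hours. Treat each set for the last 30 minutes with vehicle, FGF2 (10 ng/mL), infigratinib (300 nM) or both, including heparan sulfate (5 µg/mL) throughout. Normalize phosphotyrosine to precipitated FGFR2, and blot the unstimulated input lysates for FGF2.

An inhibitor-sensitive basal band that fades along with FGF2 on starvation suggests that your preparation switched off a loop. Serum factors could also produce a band, so follow up with neutralizing anti-FGF2 against matched IgG, and with FGF2 knockdown.

Support for this effect is narrow, and labs disagree, since certain other cell types sustain FGF signaling without serum. Your input blot is the check. If FGF2 holds steady, the blank lane is believable.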